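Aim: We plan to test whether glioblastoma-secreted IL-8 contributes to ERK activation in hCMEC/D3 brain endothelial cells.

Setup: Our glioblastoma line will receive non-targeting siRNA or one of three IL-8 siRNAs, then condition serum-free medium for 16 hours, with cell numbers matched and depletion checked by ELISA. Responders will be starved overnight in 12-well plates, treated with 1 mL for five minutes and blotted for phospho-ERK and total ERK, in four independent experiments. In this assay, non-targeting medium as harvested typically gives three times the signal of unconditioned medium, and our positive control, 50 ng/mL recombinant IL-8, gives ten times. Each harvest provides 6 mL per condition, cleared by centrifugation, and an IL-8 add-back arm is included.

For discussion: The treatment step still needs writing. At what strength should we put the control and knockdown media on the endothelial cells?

Our non-targeting medium gives about a threefold phospho-ERK signal as harvested, while recombinant IL-8 gives tenfold in the same assay. The main reason to dilute would be saturation, where even a large loss of IL-8 leaves enough stimulus to drive a full response. Those numbers argue strongly against that, because both the cells and the blot can report much more signal, and can do so in response to IL-8 itself.

Dilution would more likely cost us sensitivity. If IL-8 accounts for half of the rise above baseline, complete depletion would take us from threefold to twofold, and shrinking that gap would make it harder to resolve across four experiments. Concentrating the media might widen it, but we already have a usable response, and filters could lose IL-8 while enriching larger growth factors, changing the mixture we want to test.

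We also need the control and knockdown media to be comparable at equal volume. Fewer cells after knockdown would mean less of every secreted factor, but we are matching cell numbers. Both media come from transfected cells and spend 16 hours on them without serum, so nutrient use, pH drift and any reagent carryover should be similar. The disturbance of changing medium can itself activate ERK within five minutes, but every well gets that, including the unconditioned control. An siRNA might alter some other secreted factor, which our three sequences and the add-back arm already address, while the ELISA confirms that IL-8 actually fell.

Supply gives us no reason to stretch the media either. At 1 mL per well, each 6 mL harvest covers treatment, add-back and the ELISA with some left over.

We can be confident in using both control and knockdown media undiluted. The step should say that we remove the starvation medium and add 1 mL of cleared, full-strength conditioned medium per well for five minutes.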